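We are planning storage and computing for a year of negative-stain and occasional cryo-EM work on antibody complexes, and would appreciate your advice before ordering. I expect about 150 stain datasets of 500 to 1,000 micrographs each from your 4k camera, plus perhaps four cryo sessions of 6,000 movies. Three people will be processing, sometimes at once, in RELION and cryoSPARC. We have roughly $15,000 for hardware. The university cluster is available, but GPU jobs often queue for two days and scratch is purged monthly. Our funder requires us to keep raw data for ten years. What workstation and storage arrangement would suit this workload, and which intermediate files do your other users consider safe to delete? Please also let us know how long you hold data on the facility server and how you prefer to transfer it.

I'd buy one shared GPU workstation and a separate storage server, leaving the cluster for large, non-urgent cryo jobs. Expect roughly 3 to 10 TB of raw stain data and 7 to 24 TB of compressed movies a year.

1. Allow about $10,000 for a Linux workstation with two 24 GB NVIDIA GPUs, 24 to 32 cores, 256 GB RAM and a 4 TB NVMe cache. Run both packages through SLURM so three users can share it.
2. Spend about $4,000 on six 20 TB drives in a RAID 6 server (80 TB usable), and the remainder on 10 Gb networking and a UPS. Get current quotes, as prices fluctuate.
3. Copy raw data to university tape or cloud archive on arrival, and budget for it separately. RAID alone won't safely cover ten years.
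4. Delete early iterations, abandoned jobs, extracted particles and motion-corrected micrographs once a project is finished, since these can be regenerated. Keep raw images, gain references, acquisition metadata, final particle coordinates and alignments, half-maps, masks and job settings. Back up the cryoSPARC database too.

I can't confirm the facility's retention period, preferred transfer method or other users' habits, so get the first two in writing before your first session. Until then, plan to copy each dataset within days by Globus or rsync, and verify checksums.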